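Looking at a flat current trace, you might decide that an algal protein cannot pump ions. But some light-driven pumps lose their current in frog eggs simply because a tag has been joined directly to one end. Even a tiny tag can do it. The general point is that whatever we attach becomes part of the molecule, and can alter its dealings with its surroundings.

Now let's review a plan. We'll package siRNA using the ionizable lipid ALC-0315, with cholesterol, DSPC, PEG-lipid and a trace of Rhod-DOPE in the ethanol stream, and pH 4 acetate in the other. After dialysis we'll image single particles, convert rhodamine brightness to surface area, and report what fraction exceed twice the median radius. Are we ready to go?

Our phospholipid, like that pump, is being trusted to ignore its tag. The mechanism would differ, since here the attachment leaves a lipid negatively charged among positively charged neighbours. But if they pull it inside, a particle only 1.6 times the median radius will be four times as bright, and we'll wrongly count it as oversized.

With the related lipid MC3 and mRNA, premixed Rhod-DOPE does follow volume, probably for that electrostatic reason, leaving cargo per rhodamine much the same at every size. Our lipid and cargo differ, so we have a suspicion to test. Size a sample independently by scattering, and plot log brightness against log radius. Do the same with labelled PEG-lipid, which should give the area slope of 2. If rhodamine gives about 3, use the PEG label for the area conversion.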